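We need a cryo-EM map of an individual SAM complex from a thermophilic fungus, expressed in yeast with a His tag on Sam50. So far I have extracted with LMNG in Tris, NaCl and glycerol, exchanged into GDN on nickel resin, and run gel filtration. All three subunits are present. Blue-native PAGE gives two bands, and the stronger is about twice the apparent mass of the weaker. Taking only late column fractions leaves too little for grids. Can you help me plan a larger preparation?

Change the extraction buffer before growing more cells. The upper band is probably two SAM complexes joined upside down through their barrel edges, an association that detergent permits. Scaling up would keep sending most of your protein into fractions you discard. Instead, maintain 200 mM arginine from solubilization until the protein leaves the affinity resin. It probably works by weakening nonspecific contacts, and you should not rely on it to break pairs already formed.

Begin with a small pilot, because this approach was developed with Strep-Tactin and is untested on nickel.

1. Divide your membranes into two portions, one of which will receive no arginine. Chill all solutions and verify their pH once the arginine has dissolved.
2. Adjust the test portion to roughly 10 mg/mL protein in 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl and 10% glycerol, with protease inhibitors. Add LMNG last, to 2%, and rotate for 1.5 hours.
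3. Spin down insoluble material and apply the supernatant to nickel resin.
4. Wash in 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 0.02% GDN and 20 mM imidazole. Raise the imidazole to 300 mM to elute. Use no EDTA.
5. Examine the flow-through and washes for SAM, since arginine can loosen nickel binding. If much escapes, lower the imidazole, reduce the arginine or move to a Strep tag.
6. Gel-filter in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine is no longer needed at this stage. Concentrate to around 5–6 mg/mL.
7. Load the eluates and concentrates from both portions side by side on a blue-native gel. Confirm separately by SDS-PAGE that no subunit has been lost.

Scale up with the least arginine that makes the intact single complex dominant. Conversion is unlikely to be complete, so judge the gain from your own gel and remove leftover dimers during two-dimensional classification.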